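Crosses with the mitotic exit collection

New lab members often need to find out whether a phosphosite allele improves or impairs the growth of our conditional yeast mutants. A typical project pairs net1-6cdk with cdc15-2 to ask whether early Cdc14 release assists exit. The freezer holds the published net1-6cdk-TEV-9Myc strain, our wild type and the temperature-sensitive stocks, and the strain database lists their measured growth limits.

Most people would start by mating the published strain, perhaps adding a tagged wild type as a control. However, tagged net1-6cdk reportedly worsens cdc15-2, while untagged net1-6cdk rescues it, and that control is blind to effects needing both modifications.

1. Copy the substitutions out by PCR, excluding the tag, so that you test only the changes you care about.
2. Install them at the native locus by inserting and then replacing a counterselectable cassette, because this leaves no extra sequence.
3. Read the gene through its natural stop, because transfer may be incomplete.
4. Check that Cdc14 stays nucleolar as spindles start elongating, which confirms that early release is still blocked.
5. Cross, germinate at 23°C to preserve conditional spores, and genotype molecularly, since the allele is unmarked.
6. Spot several doubles and sibling singles in tenfold steps. Use temperatures below the limit to expose enhancement and above it to expose suppression.
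7. If you contradict earlier work, compare both NET1 alleles with and without the tag. The reversal rests on one allele and partly unpublished observations, so it is no reason to abandon tags for blots.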